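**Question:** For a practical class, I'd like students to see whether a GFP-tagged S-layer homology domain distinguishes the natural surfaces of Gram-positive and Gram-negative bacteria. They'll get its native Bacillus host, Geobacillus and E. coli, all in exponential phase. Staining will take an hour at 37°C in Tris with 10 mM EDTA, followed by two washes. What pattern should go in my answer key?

**Best answer:** Your question concerns natural surfaces, but your buffer remodels them. Anything that makes an outer layer leaky may also remove its more exposed parts. In Toxoplasma cysts, for example, the detergent that admits antibodies can extract a protein from the periphery, so that it seems to reside only inside.

EDTA similarly disrupts outer membranes and S-layers, probably taking ligands along. Your students may well see only the host glow, and explain that E. coli lacks the usual wall polysaccharide. Yet such a domain can label both E. coli and Geobacillus when EDTA is omitted, so the key could teach a distinction created by the buffer.

Before writing it, try all three species untreated, including your intended negative. Stain paired portions with around 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, one with EDTA and one without, plus GFP-only controls. Ignore glowing debris, and base the key on intact, untreated cells.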